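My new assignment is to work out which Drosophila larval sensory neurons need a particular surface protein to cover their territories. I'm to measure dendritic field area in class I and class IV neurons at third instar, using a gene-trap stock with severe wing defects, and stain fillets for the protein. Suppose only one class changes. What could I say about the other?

I could say only that it looks normal with this insertion. Bad wings don't establish complete loss of function in neurons. The precedent I have in mind is mouse retina, where OFF starburst cells appear unaffected by the Sema6a LacZ trap but have roughly half-sized arbors after deletion. That doesn't tell me how this fly stock behaves, so it needs its own test.

My priority is a heritable deletion, checked for protein loss on a western with a validated antibody and a positive control. I'll compare deletion homozygotes, trap homozygotes and wild types, keeping background, larval age, segment and reporter the same.

I also won't let blank staining settle things. I'll scan whole cell bodies out to the dendrite bases and check expression across larval development with a tagged allele or single-cell RNA data.

If the mutants are equally impaired, I can keep the trap. If a class is normal in both, I'll report no defect in these conditions. If the deletion is worse, I'll move the project onto it.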